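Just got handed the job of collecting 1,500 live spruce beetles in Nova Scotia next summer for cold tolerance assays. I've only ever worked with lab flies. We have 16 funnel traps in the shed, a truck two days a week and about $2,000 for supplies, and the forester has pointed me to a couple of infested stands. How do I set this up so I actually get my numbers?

I'd run all 16 traps live and keep infested logs as insurance. You need about 16 usable beetles per trap weekly for six weeks, and the standard Atlantic lure (frontalin, seudenol and spruce terpenes) may leave you far short.

- Order MCOL, seudenol and spruce terpenes, without frontalin. This better matches what eastern beetles emit and can catch several times as many. The gain is less certain outside New Brunswick, so give three traps the standard lure for two weeks of flight, then use the winner. Allow roughly $700, including spares.
- Set traps by mid-May, since flight usually peaks in June. Hang them in shade, 30 to 50 m apart and well away from healthy spruce, which may get attacked.
- Use dry cups with screened drains and crumpled paper towel, without insecticide or preservative.
- Empty them every three or four days and remove predatory checkered beetles. Have an entomologist teach you to separate out eastern larch beetles. Expect mostly males, so collect extra if you need equal sexes.
- Transport beetles in a cooler and hold them briefly on damp paper at 4°C. Standardize that time, because chilling can change cold tolerance.

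Ask the forester to fell and bait two or three large spruce in spring. If catches lag after two warm weeks, move your worst traps and cage logs from last year's attacked trees, checking wood movement rules first.

Before ordering, settle whether you need winter-hardy beetles, because summer fliers aren't cold acclimated. If so, peel adults from the bases of infested trees in late autumn instead. Your baited logs would supply overwintering larvae.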